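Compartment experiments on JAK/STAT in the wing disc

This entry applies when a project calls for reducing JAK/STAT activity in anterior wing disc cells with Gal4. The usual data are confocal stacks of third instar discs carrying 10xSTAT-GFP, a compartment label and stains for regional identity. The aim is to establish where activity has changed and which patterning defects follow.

1. Use dominant-negative Dome when the effect must stay local. Signalling normally restrains upd, so stat92E or dome RNAi increases ligand output and overactivates posterior cells. Truncated Dome holds on to Upd, though it may inhibit less completely.

2. Prepare stage-matched, driver-only discs and image them with identical settings. After RNAi, the untargeted half cannot supply a normal baseline.

3. Report background-subtracted GFP as experimental anterior over control anterior, and experimental posterior over control posterior. A ratio taken within one disc merges loss and gain, overstating the knockdown.

4. Score mirror and Nubbin posteriorly. Excess signalling can reduce the former and induce the latter as notum takes on wing identity.

5. Follow upd transcripts through third instar by in situ hybridization. Strong expression that fails to resolve into the five hinge spots identifies the ligand source.

6. If dome RNAi produces ectopic wings, coexpress the truncated receptor, which should abolish them if escaping Upd is responsible. The hairpin must target the deleted intracellular region, or it will silence the trap too.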